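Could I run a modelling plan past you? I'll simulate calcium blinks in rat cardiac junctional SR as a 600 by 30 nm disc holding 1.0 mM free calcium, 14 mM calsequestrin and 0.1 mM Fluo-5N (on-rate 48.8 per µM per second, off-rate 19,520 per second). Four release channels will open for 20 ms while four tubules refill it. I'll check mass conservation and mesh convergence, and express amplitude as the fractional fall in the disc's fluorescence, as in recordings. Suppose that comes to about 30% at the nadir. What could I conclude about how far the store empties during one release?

Fluo-5N reports its calcium occupancy, and your rates give a Kd of 19,520/48.8 = 400 µM. At 1.0 mM it's already 71% bound, so the response is compressed. Assuming negligible fluorescence from free dye, a 30% fall leaves it 50% bound, which means 0.4 mM calcium. Binding is fast enough to keep up.

So free calcium falls by about 60%, twice the apparent depletion. Total content is different again, because calsequestrin holds most of it: with a Kd near 0.6 mM, it would fall by roughly 40%. Refilling makes the amount released larger than that net loss. Keep fluorescence for comparison with recordings, but report free and total calcium directly from the model.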